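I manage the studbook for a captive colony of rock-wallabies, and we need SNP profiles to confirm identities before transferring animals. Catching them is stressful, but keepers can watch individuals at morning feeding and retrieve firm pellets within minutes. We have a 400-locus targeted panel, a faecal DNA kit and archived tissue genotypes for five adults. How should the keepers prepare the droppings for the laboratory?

I would have them wash each pellet on the spot. The wallaby's cells are on the outside, and the familiar routine of freezing and later shaving can forfeit most of a panel. Evidence for washing comes from koalas and a single kit, so begin with your five reference adults.

Supply tubes wide enough for a pellet to tumble, holding your kit's starting volume of lysis buffer (800 µL of CD1 for PowerFecal Pro). Keepers should add one pellet, close the lid and shake without crumbling it. Stress that buffer without shaking does little good. They then discard the pellet and immediately freeze the liquid at −20°C. Ship it frozen, and start the extraction directly from that liquid within a month.

For those five animals, vary shaking time and force across replicate pellets. Divide uncalled loci by 400, paying attention to the poorest samples, and compare the calls with the tissue genotypes. Do not choose by total DNA, much of which is dietary or microbial. If completeness and agreement are acceptable, adopt the best routine throughout the colony.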